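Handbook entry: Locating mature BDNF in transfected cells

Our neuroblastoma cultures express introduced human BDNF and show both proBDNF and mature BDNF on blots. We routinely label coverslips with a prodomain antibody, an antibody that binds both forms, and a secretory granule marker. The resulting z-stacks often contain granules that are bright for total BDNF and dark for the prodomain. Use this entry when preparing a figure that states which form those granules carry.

1. Find cells with proBDNF but no detectable mature band on a reducing blot. This step matters most, because precursor with a concealed prodomain can mimic mature protein in fixed cells. Try mock transfectants, and never assume that an inhibitor abolished cleavage.
2. Label and image them alongside your samples with both antibodies, keeping settings identical so that differences reflect the cells.
3. Calculate each stain's coefficient of variation (100 × SD / mean) in summed stacks of cytoplasm without nuclei, and its 3D Pearson correlation with the granule marker. These capture granularity and location. Average at least three independent cultures.
4. Check whether the antibodies also disagree in the control. If so, or if you lack a control, write "BDNF without an accessible prodomain epitope," since either form could be present. Disagreement confined to cleaving cells favors mature BDNF.
5. Confirm any assignment by blotting isolated granules, because denaturation uncovers hidden epitopes.
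6. Test knockout cells and reactivity with both endogenous and introduced BDNF. Masking remains an inference, and poor specificity can resemble it.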